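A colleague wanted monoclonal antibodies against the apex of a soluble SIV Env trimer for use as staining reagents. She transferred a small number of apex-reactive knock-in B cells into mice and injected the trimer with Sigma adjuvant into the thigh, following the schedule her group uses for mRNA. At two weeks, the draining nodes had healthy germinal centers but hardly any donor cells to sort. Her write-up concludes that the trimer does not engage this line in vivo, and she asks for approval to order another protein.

The order should wait until this protein has been given intraperitoneally and the spleen examined. An HIV apex trimer in Sigma adjuvant can be nearly silent in muscle and still recruit rare precursors when the same amount goes into the peritoneal cavity. Borrowing the mRNA route may therefore have produced a false negative. The healthy germinal centers offer little reassurance, because host cells can respond to material that has lost its apex.

Structural damage after intramuscular delivery is only a possible explanation, and the evidence comes from a single trimer and adjuvant in mice. She can find out whether it applies to her SIV protein as follows.

1. Repeat the transfer, aiming for ten precursors per million B cells, and check the spleens of spare recipients. Around one per million, even intraperitoneal responses may be faint and brief.
2. Bring 10 μg of trimer to 100 μL with PBS, add 100 μL of Sigma adjuvant, and mix for no less than 25 minutes.
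3. One day after transfer, deliver the full 200 μL into the lower right abdomen with a 26–27G needle held at about 30°.
4. Run the same protein dose intramuscularly, within approved volumes, as a route control. Add an intraperitoneal positive-control group with about 100 precursors per million.
5. Take some intraperitoneal spleens on day 8 to look for early priming. On day 13, take the remaining spleens and the inguinal nodes of the intramuscular group.
6. Determine the donor percentage among germinal center B cells, and distinguish apex binders with intact and epitope-knockout probes.
7. Test serum for apex-specific IgG, which can reveal a response outside the sampled tissue.

If specific donor cells appear in the spleen, she can keep her protein and sort from that organ. If the intraperitoneal groups and sera are also negative despite a confirmed transfer, trying another trimer is reasonable.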